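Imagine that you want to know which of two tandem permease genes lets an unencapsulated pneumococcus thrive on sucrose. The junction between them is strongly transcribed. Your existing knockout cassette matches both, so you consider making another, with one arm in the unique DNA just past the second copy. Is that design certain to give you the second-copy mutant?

No. It is the first thing to try, but it is unproven, and it cannot help if the insertion is toxic. You have good reason to try it, though. A shared cassette can turn up exclusively in copy one and leave the phenotype untouched, as happens at pneumococcal patA, so unmapped colonies can fake redundancy. We don't know what causes that bias. Whichever construct you use, locate each insertion by PCR and confirm that the junction remains. If the second mutant never appears, seek indirect evidence with promoter reporters, and confine your knockout conclusion to the first copy.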